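When does a result belong to the tag? An overproduced mutant kinase fused to GFP can gather at the tips of cilia, suggesting faulty transport. With a different tag, the accumulation disappears, possibly because GFP sticks to itself wherever the mutant becomes concentrated.

Similarly, extra copies of a yeast gene can rescue a defect when its protein carries a short foreign tail, yet fail when the protein has its natural end. The mechanism is unknown. In both cases, the behaviour of a construct gets credited to the unmodified protein.

**Worked case**

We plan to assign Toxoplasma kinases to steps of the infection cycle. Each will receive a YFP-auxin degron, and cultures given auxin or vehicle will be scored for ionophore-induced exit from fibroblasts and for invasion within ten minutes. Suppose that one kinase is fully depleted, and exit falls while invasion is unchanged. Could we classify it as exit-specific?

Like the ciliary and yeast proteins, this kinase is seen only in altered form. Those alterations create an effect, whereas this one could hide one. If invasion needs more activity than the fusion supplies, it is already depressed in vehicle, and the kinase will look falsely specialised. This happens for gliding with one kinase, probably through bulk, and remains a suspicion for invasion.

Withhold the classification, because a fluorescent degron can abolish one induced difference while leaving others. Use a minimal degron with HA, select with a separate drug marker, and verify depletion by immunoblot. Since short tails also matter, measure invasion in parent and tagged line, with and without auxin, in three biological replicates. Call the kinase dispensable for invasion only if all four agree.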